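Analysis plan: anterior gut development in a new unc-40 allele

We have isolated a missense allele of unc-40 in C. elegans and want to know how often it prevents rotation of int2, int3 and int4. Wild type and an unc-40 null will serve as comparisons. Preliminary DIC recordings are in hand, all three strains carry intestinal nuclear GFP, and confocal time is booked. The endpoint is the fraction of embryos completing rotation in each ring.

All calls will rest on cell boundaries. Nuclei can become dorsal and ventral inside cells that remain left and right, making almost complete failure look mild.

We will cross in intestinal and general membrane reporters of different colours. Stacks will be collected every eight minutes from before 340 minutes and scored at 395–440 minutes, after confirming that window in wild type. In transverse reslices, the ventral neurons and the hypodermis between the dorsal muscle quadrants will define the midlines.

A ring will count as rotated only if both boundaries have travelled the same way, leaving one cell dorsal and one ventral. Boundaries near the midlines will mean no rotation, and one shifted edge will not qualify. We will track the original right cell to record direction, normally clockwise from the anterior, because mutant int2 rings can turn backwards. Second rings containing three or four cells will be listed separately as intercalation failures.

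Each ring will be compared with stage-matched wild type, allowing for some incomplete controls. The null must show nearly universal int3 and int4 failure before we interpret the new allele.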